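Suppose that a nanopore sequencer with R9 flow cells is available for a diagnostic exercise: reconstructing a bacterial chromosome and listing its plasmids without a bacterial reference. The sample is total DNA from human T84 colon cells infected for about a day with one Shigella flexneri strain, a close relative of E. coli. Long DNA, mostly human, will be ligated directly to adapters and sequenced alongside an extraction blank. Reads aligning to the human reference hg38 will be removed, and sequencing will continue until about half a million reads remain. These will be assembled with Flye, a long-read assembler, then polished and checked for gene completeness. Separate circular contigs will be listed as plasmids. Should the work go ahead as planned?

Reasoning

Although most of your DNA is human, depth should be adequate because you count reads after filtering. If they average five kilobases, half a million give 2.5 billion bases, roughly 500 times a Shigella genome. Even if only a tenth were bacterial, you would have about fiftyfold coverage. Shigella's hundreds of insertion sequences are also manageable, since most are only one to three kilobases and long reads span them. R9 errors will leave some small insertions and deletions after polishing, which may lower completeness scores but should barely affect the overall structure.

The harder question is what else survives the filter. Failing to align to hg38 does not make a read bacterial. That reference omits or only approximates large stretches of satellite DNA around the centromeres and on the short arms of several chromosomes. In a bacterial culture this would be irrelevant, but here human DNA dominates, so even a small escaping fraction could supply thousands of reads, concentrated in a few repeat families.

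Now consider what Flye does with them. In a tandem array, the end of each repeat unit leads into the start of another nearly identical one. To an assembler, that looks like going around a circle, so the array can collapse into a separate, well-covered circular contig. Your rule would list it as a plasmid. The extraction blank contains no T84 DNA and would not reveal this, while the completeness check would pass because the bacterial genes are all still present.

I would go ahead with the sequencing but change the analysis. The chromosome will probably assemble well, but I think false plasmids are a substantial risk, even though I cannot say how many would appear. Filter against the complete human assembly, T2T-CHM13, as well as hg38. Then list a circle as a plasmid only if annotation shows bacterial genes or plasmid replication features rather than tandem repeats throughout. Neither step requires a Shigella reference genome.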